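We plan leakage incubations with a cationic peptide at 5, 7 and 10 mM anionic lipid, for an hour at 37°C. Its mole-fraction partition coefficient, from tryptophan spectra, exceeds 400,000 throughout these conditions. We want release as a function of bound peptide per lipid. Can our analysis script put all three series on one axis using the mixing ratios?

You need a bound amount from an experiment that reads only an effect. When much of an agent stays free, estimating its distribution from activity can mislead, possibly because later events enter the fit. Leakage-derived coefficients can be severalfold higher than spectral ones, which is why dilute samples call for measuring free peptide.

Your samples leave almost none free. Half binding occurs at a lipid concentration equal to water's 55.3 M divided by the coefficient, here below 0.14 mM, or 140 µM. Even at 5 mM, over 97% is bound, and that estimate owes nothing to leakage. Go ahead: divide total peptide by lipid for each incubation, and plot all three series against that ratio.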